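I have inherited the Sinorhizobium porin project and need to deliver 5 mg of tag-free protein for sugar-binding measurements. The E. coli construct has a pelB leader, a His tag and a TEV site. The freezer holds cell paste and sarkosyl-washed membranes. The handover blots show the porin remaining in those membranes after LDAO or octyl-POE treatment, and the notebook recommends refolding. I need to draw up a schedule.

A porin's solubility depends on what its membranes have already been through, and sarkosyl can make an otherwise extractable protein stay in the pellet. All my inherited blots come after that wash, so I cannot yet justify weeks of refolding.

I will start from the cell paste. My first job is to compare washed and untreated total membranes in 5% Elugent and in 1% SB3-14, blotting equal shares of every fraction, including the sarkosyl supernatant. The evidence behind this idea is slim, so I want that answer before using the whole stock.

I also need the tag off. SB3-14 can inactivate TEV, which means a small digest in each detergent belongs in the first week.

If direct Elugent extraction wins, I will extract overnight in the cold, ultracentrifuge, dilute to 1.25% and bind to nickel. I will wash in 0.25% Elugent with 30 mM imidazole and elute at 250 mM. Cleavage during dialysis, a second nickel pass and gel filtration should clear the remaining inner membrane proteins.

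Then I can judge folding from oligomeric state and boiled versus unheated samples. Refolding stays on the schedule only as a fallback.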